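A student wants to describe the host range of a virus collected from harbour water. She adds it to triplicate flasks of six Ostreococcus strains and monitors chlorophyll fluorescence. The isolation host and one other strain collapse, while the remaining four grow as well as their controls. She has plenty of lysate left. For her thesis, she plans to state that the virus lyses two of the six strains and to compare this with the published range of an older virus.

**Question 1. Do her triplicates establish that the virus cannot lyse the other four strains?**

No. They show that she detects no lysis in liquid. Those strains might still clear in soft agarose, and more flasks would never reveal it. Among less susceptible hosts, something like half of plate positives may go unseen in liquid, although the evidence is narrow and she must check her own strains. The reason is unsettled, with growth conditions, dose and the visibility of local clearing all possible contributors. Switching entirely to plates would also fall short, because an occasional pair lyses only in liquid.

**Question 2. What experiment should she run?**

She should test all six strains both ways at once, holding lysate, starter cultures, light and temperature constant. The older virus belongs in the same run, since its published pattern may no longer apply.

For plates, she embeds exponential-phase cells in medium with 0.15% agarose and applies 3 µl of lysate in duplicate. Seven days later, she classes clearing as strong, small or turbid, or absent.

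For flasks, she combines about 10^6 cells and 10^7 particles per ml. She plots infected fluorescence divided by control fluorescence for about fifteen days, watching for delayed lysis or recovery.

She also counts particles in every culture and computes ln(final concentration / initial concentration), because virus can multiply without obvious lysis. She confirms increases by titrating on the isolation host against a cell-free control.

**Question 3. How should she resolve and present the outcomes?**

Wherever the formats differ, she repeats the test with a dilution series. Undiluted lysate might clear a spot without multiplying, but separate plaques at high dilution indicate propagation.

Her thesis should show plate lysis, liquid lysis and virus production in three columns. Differences that recur are assay-dependent, and strains negative both ways show no detected lysis. For any strain that fails to grow in agarose, she varies the liquid dose and draws conclusions about liquid only.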